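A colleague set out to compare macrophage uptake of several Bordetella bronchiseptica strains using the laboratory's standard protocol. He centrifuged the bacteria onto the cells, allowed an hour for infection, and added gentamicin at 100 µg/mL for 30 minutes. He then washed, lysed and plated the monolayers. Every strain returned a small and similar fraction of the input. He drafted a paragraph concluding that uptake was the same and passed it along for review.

The conclusion is premature, chiefly because nothing shows that the extracellular bacteria died. His dose suits enteric organisms, whereas this species can require ten times as much in a 30-minute exposure. Internal bacteria may amount to only 0.01% of input. Even 99.9% killing would leave ten times that number outside, enough to make a twofold difference look like 1.1-fold. Washing helps, but adherent bacteria remain.

He should repeat the work as follows.

1. Titrate the drug against every strain. Incubate the full inoculum in cell-free assay medium with 0.25, 0.5, 1 and 2 mg/mL gentamicin for 30 minutes at 37 °C. Wash and plate the entire sample. Choose the lowest concentration that repeatedly produces no colonies. A sensible starting point is 1 mg/mL, but support for it is limited, and some isolates may need less.
2. Infect at about 100 bacteria per macrophage for one hour without centrifuging. Cytotoxic strains forced onto cells can damage them within 20 minutes. Gentamicin then enters and makes uptake appear falsely low.
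3. Apply the chosen concentration for 30 minutes at 37 °C.
4. Measure lactate dehydrogenase in the medium before lysis. If it is higher than in uninfected wells, cut the inoculum or infection time.
5. Wash, lyse with 0.5% Triton X-100, and count colony-forming units (CFU). Calculate percent recovery as 100 × recovered CFU / input CFU.
6. Multiply input CFU by the surviving fraction in the cell-free control. This background must lie far below the smallest experimental count.
7. Include parallel wells given 40–100 nM bafilomycin A1 together with gentamicin. Higher counts there suggest that lysosomes are killing bacteria during the antibiotic step.
8. Confirm the comparison with microscopy that tells engulfed bacteria from surface ones, since concentrated gentamicin might also reach some bacteria inside cells.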